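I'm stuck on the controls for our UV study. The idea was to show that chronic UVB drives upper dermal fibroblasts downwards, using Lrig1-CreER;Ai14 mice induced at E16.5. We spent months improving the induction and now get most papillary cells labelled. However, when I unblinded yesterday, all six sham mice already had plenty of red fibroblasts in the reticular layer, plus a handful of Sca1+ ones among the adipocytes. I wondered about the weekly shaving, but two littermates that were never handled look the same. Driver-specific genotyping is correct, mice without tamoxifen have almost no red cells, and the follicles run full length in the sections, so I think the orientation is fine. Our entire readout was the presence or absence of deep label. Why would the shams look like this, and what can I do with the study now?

Your shams are most likely showing the real baseline of this trace. Sparse Lrig1-CreER induction at E16.5 marks mainly dermal papillae and arrector pili, but efficient induction like yours also labels the sheath, reticular fibroblasts and occasional Sca1+ cells in the fat. Whether weakly expressing deep cells recombine or upper-lineage descendants spread downwards as the skin grows is unresolved. Your controls make shaving, leak and orientation unlikely.

Presence or absence of deep label can't answer the question, but the study may well be salvageable.

1. Recode the slides and measure depth blind. Record each fibroblast's position as a fraction of dermal thickness, and in microns, since UVB can thicken the dermis. Compare the labelled fraction of PDGFRα+ cells in each depth band, with the mouse as the replicate. Fix this plan beforehand and report it as a revised analysis.

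2. Count comparable cells. Co-stain for PDGFRα, exclude follicle epithelium, sheath, papillae and arrector pili, and match hair cycle stage. Score the Sca1+ cells separately, as they may reflect lower-lineage labelling.

3. Count absolute numbers per millimetre of skin. Papillary loss alone shifts the average depth without anything moving. Upper loss with deep gain is more persuasive, though you should check Ki67 and cleaved caspase-3 for local proliferation and death.

4. Find where the baseline arises. Using your current induction, collect skin at E18.5, P21 and the age UVB starts. Deep label at E18.5 points to broad initial labelling, which a lower dose should reduce, though you may lose much of your papillary label too. Label appearing later suggests normal spread, which it won't prevent. Look at any blocks from your early, weaker inductions first, as they could give you a clue this week.

If UVB mice differ from identically induced shams, you can report a changed distribution of labelled fibroblasts. A null result against this background won't exclude a small shift. A complementary Dlk1-CreER trace at E16.5 would help show whether the resident lower lineage expands. To claim migration itself, I'd use sparse labelling, checking that enough papillary cells are marked, and repeated intravital imaging of the same sites, with follicles as landmarks.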